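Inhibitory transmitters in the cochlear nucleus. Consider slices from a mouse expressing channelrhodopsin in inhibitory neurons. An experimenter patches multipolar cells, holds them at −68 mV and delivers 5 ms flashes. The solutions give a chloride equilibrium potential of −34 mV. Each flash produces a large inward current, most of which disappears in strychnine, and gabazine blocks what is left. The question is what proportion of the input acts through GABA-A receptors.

A small remainder may reflect weak driving force. The two IPSCs can reverse 10–15 mV apart and up to about 30 mV below the Nernst prediction, placing GABA's reversal beside this holding potential.

In every cell, therefore, construct current-voltage curves before and during strychnine, correcting for junction potential and series resistance. The resistant curve describes GABA-A, and the difference curve describes glycine. Measure their slopes at −60 mV and calculate g_GABA/(g_GABA + g_gly).

Evidence for unequal reversals is conflicting, so locate both yourself. Where they coincide, comparing currents is adequate.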